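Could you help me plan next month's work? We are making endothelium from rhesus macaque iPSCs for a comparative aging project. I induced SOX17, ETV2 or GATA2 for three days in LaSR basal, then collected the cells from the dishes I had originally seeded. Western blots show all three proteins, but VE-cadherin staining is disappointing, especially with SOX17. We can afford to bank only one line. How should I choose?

First, repeat the comparison with each factor in LaSR basal, mTeSR and plain DMEM/F12, both with and without replating. Start at about 10% confluence, and use identical growth factor additions and maintenance medium. On day 2, release half the dishes with Accutase and seed about 18,000 cells/cm² on laminin-511 fragment, adding 5 µM Y-27632 and maintaining doxycycline. Include uninduced controls.

Your present design could make you bank the wrong line. With human cells, that passage can turn a nearly negative SOX17 culture into one that is about two-fifths VE-cadherin-positive. For ETV2, simply moving to plain DMEM/F12 can turn minority conversion into almost complete conversion. The replating evidence is narrow even in humans, so your side-by-side dishes must establish what holds in macaques.

Measure VE-cadherin, CD34 and CD31 separately. If SOX17 then lacks CD31, try 25 ng/mL FGF2 from day 2. Choose using each line's best condition, checking positive cells per starting cell after correcting for the share replated. Verify endothelial function before banking.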